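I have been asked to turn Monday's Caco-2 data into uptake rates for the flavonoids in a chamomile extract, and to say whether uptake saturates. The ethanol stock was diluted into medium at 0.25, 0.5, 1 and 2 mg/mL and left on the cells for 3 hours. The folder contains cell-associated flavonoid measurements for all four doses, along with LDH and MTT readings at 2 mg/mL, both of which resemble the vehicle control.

Before fitting anything, I need to know that the membranes were intact at each dose, and I only have readings for the highest. An ethanolic extract can look harmless where it precipitates, yet cause heavy leakage at a quarter or an eighth of that concentration. My two lowest doses sit exactly there. Leakage could distort the bottom of my uptake curve, while precipitation could flatten the top and pass for saturation.

So I will run seven twofold concentrations together, from 2 down to about 0.03 mg/mL, for the same 3 hours. I will dilute in ethanol and add equal volumes to medium, with vehicle and full-lysis wells alongside.

I also need each mixture without cells. I will read absorbance at 370 nm, spin briefly at low speed, and read the supernatant. If the loss, 100 × (before − after) / before, grows with dose, the extract is precipitating and my nominal concentrations may misstate exposure. Dosing with the supernatant would not restore what dropped out.

For each well, I will calculate LDH release as 100 × (treated − vehicle) / (lysis − vehicle), then plot it against dose. Working up from the bottom, I stop at the first value above 10% and keep only the tested doses beneath it, even if the curve comes down again. If the lowest fails, I dilute further. I will measure MTT on the same washed monolayers, but it cannot rescue a leaking dose, since it may stay high for hours after membrane damage.

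Adding extract to cell lysate will show whether it suppresses the LDH assay, although passing clears no untested dose. The evidence for these reversals is narrow and precipitation is an unproven explanation, so chamomile may behave quite ordinarily.

I will report rates only for accepted doses. If too few remain to judge saturation, I will repeat the uptake lower down, confirming LDH in those very wells.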